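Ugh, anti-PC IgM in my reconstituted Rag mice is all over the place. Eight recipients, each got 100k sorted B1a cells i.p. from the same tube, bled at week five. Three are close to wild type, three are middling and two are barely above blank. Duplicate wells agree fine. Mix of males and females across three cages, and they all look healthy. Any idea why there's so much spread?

Most likely it's uneven engraftment. Intraperitoneal injections sometimes leak or land in gut or fat, and cells settle in the tube between mice. Your two near-blank animals look like missed injections.

Next is the repertoire. PC-specific cells are a small fraction of B1a cells, so 100,000 gives each mouse a limited set of clones that expand unevenly, especially by week five. Cage flora and sex could contribute too, though eight mice will only reveal a glaring pattern.

The quickest test is total IgM on the same sera. If it tracks anti-PC, blame engraftment. If total IgM is similar throughout, clonal differences or microbial stimulation are likelier. Run a dilution series against pooled wild-type serum, since single ODs can distort the spread, and plot the results by injection order, cage and sex. Then rebleed at week eight, when slow starters may have caught up, and count peritoneal CD5+ and CD5-negative B1 cells separately at takedown. B1a recipients can end up with both, though this varies between labs, so check whether anti-PC follows either count.

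Next time, give 200,000 to 500,000 cells in 200 µl if you can, resuspend before loading each syringe, and pause a few seconds before withdrawing the needle. Use one sex, mix bedding between cages and set a total IgM cutoff for failed engraftment in advance. If you need equal anti-PC levels more than you need the cells, passive transfer of pooled serum or purified IgM is more consistent.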